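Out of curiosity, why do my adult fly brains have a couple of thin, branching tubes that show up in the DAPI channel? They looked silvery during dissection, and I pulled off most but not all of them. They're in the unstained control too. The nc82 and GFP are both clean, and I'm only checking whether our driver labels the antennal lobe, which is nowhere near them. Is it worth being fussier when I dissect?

Those are almost certainly tracheae, the air tubes that supply the brain, and for this experiment you don't need to be any fussier. They look silvery during dissection because the air inside reflects light, and their cuticle lining autofluoresces under UV or violet excitation, which is why they appear in your unstained control. With clean nc82 and GFP and an unobstructed antennal lobe, you can score the brains you have. Chasing the last pieces mostly risks tearing the tissue.

Extra cleaning is worthwhile in only a few situations:

1. If brains float in the fixative or washes, remove the larger air sacs, since floating brains stain unevenly and are easily lost.
2. If a trachea lies over a region you want to measure or photograph, peel it away with fine forceps. This is easiest early in the dissection, while it is still filled with air and easy to see.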